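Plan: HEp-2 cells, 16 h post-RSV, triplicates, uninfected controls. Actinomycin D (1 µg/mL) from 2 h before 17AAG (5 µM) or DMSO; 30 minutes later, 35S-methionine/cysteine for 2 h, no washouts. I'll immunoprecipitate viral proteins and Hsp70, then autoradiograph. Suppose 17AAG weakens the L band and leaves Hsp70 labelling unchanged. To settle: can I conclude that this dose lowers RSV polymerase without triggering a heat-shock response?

No. The result would support a fall in newly labelled L, but it cannot show that this dose avoids a heat-shock response.

Hsp90 inhibition induces Hsp70 mainly by activating HSF1, which drives new transcription by host RNA polymerase II. Actinomycin D at 1 µg/mL, added 2 h earlier, will largely have shut that transcription down before 17AAG arrives, and it stays present throughout labelling. Hsp70 labelling will then reflect translation of existing mRNA and should look much the same in both arms even if HSF1 is fully activated. At 5 µM, I would expect 17AAG to induce Hsp70 in cells able to transcribe.

Could actinomycin D also be producing the loss of L? That is unlikely. It acts on DNA templates, whereas RSV transcribes from RNA, and the DMSO arm gets the same exposure. A weaker L band with steady N and P bands would point to a selective effect of 17AAG, although a 2 h label cannot separate reduced synthesis from rapid degradation.

I'll add parallel infected and uninfected wells without actinomycin D, treated with 17AAG or DMSO, plus a heat-shocked positive control. Immunoprecipitation should deal with the extra host background. I'll measure inducible Hsp70 labelling and HSPA1A mRNA in the same window and a few hours later, and check L in those wells too. The claim requires L to fall while Hsp70 stays flat in cells that are able to induce it.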